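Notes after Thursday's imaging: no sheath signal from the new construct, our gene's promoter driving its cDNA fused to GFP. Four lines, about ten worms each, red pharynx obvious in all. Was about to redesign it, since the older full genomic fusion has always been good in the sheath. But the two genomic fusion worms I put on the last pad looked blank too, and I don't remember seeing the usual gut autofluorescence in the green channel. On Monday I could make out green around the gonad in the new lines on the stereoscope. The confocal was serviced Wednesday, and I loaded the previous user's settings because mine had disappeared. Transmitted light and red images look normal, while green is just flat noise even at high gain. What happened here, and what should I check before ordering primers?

The confocal's green channel was almost certainly misconfigured or not working. My known positive was blank and the gut autofluorescence seemed absent too, so Thursday says nothing about the construct. No primers yet.

The borrowed settings are the likeliest cause. I'll check that the 488 laser is on and assigned to the track, the dichroic matches, and the right detector is collecting about 500 to 550 nm with the pinhole near 1 Airy unit. The quickest fix is to open an old, good image and reuse its acquisition settings.

Then I'll put on the genomic fusion. If it is green through the eyepieces but blank when scanned, I'll look from the side for blue light on the slide. None points to the laser or shutter, while light without an image points to the detection path. If my old settings don't fix it, I'll ask the facility what changed Wednesday and use a widefield scope meanwhile.

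Once the control looks right, I'll reimage all four lines. Monday's green is encouraging, though it could have been gut. Only if the sheath is still dark beside a good control will I redesign, starting by restoring the introns the cDNA lacks.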